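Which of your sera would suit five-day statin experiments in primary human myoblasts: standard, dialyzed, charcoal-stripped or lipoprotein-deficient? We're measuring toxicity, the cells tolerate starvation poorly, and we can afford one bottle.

Buy the standard fetal bovine serum. It gives fragile myoblasts the best chance of staying healthy for five days, and you should still see toxicity, because statin injury in cultured muscle cells comes largely from lost protein prenylation, which serum cholesterol cannot restore.

Lipoprotein-deficient serum is the better choice only if your question is specifically about cholesterol depletion or LDL uptake. It can increase statin sensitivity, but may also stress your controls. Dialyzed serum suits nutrient and tracer studies and retains its lipoproteins, while charcoal-stripped serum suits hormone studies and loses factors your cells may need.

For the first run, I would do the following:

1. Keep your usual growth medium, typically with 15 to 20% serum and any FGF2 you normally add. Hold the percentage constant, since protein binding affects the free drug concentration.
2. Seed about 1,000 to 2,000 cells per well in collagen-coated 96-well plates, with PBS in the outer wells. Controls should stay below about 80% confluence, because crowding promotes differentiation.
3. Test eight half-log doses from 0.01 to 30 µM for simvastatin or atorvastatin, with DMSO matched at 0.1% or less. Use the acid or lactone form consistently, as their toxicities differ.
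4. Replace the medium and drug every 48 hours.
5. Include a toxic dose plus 100 to 200 µM mevalonate. Rescue shows that the effect comes from HMG-CoA reductase inhibition.
6. Count nuclei with a dead-cell stain on days zero, three and five, since a metabolic assay alone cannot separate death from slower growth.

If the response is weak, try 10% serum alongside matched vehicle controls before considering another product.

A 500 mL bottle makes 2.5 liters of medium at 20%. Ask for the lot your cells already grow in, or a test sample before ordering, because myoblast growth varies considerably between lots. Freeze it in 50 mL aliquots so that it lasts the study.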